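Dear student,

Seeing normal ultraviolet absorbance in a boiled spore extract, you might declare its dipicolinic acid normal. Yet a mutant can have almost none, because unidentified substances absorb at that wavelength too, and a buffer blank removes none of them.

Similarly, calcium images through a running mouse's cleared skull can brighten and then dim without any calcium change. Blood absorbs the light, and narrowing vessels may explain the brightening. In both cases, the specimen writes part of the reading itself.

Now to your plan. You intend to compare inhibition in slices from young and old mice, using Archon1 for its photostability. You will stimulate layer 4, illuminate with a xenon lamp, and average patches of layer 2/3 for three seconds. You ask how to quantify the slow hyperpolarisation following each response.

Your patches likewise contain more than the target. Autofluorescence corresponds to the unknown absorbers, and, like blood, it can change while you watch. Its decline would resemble inhibition, and if it differs with age, you might report a false age effect.

Archon1's endurance in laser-lit single cells does not predict a steady baseline in lamp-lit tissue. The little evidence available suggests a loss of 4–5% in three seconds, probably from that background, compared with about 1% for chi-VSFP. Give every field its own unstimulated sweeps, identically lit and timed, and subtract them before dividing by resting fluorescence. Image unlabelled slices at both ages. Finally, correct a spare unstimulated sweep, and distrust any hyperpolarisation no bigger than what remains.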